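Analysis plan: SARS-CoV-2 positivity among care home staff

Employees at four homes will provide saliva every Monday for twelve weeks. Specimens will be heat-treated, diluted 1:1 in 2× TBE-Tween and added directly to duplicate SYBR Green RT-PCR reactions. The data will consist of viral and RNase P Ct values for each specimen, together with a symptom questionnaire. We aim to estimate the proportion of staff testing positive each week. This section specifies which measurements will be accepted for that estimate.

Wells will count only if loaded from the supernatant of a buffered tube left undisturbed for five minutes or longer. Remixing between duplicates is prohibited because resuspended debris can delay amplification and understate positivity. Disturbed tubes must settle again.

Negatives will be reported as "not detected," since viral signal can disappear despite settling and normal RNase P. Symptomatic staff testing negative will be swabbed.

Because laboratories disagree on the benefit, we will first compare Ct values and detection rates under mixed and settled handling, using individual negative salivas spiked with inactivated virus.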